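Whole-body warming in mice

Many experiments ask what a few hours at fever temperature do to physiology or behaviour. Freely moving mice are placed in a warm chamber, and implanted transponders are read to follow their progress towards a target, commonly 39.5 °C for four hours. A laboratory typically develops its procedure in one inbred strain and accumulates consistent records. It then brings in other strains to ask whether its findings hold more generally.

Each added strain needs its own chamber setting, approached from below. The air temperatures that produce the same body temperature can lie about 5 °C apart. C57BL/6J mice require approximately 38.5 °C, which drives C58/J mice above 40 °C; the latter require only 33.5 °C. A token reduction of one degree is thus inadequate protection. Baseline temperature is also misleading, as C58/J is normally the cooler of the two.

Fit two or three animals with transponders at least three days beforehand, and begin about five degrees under the established setting. Record every five minutes until equilibrium, and at least every twenty thereafter. Whenever equilibrium falls short of target, warm the chamber by 0.5–1 °C. Cool it when any individual approaches 40 °C. Stopping criteria should be settled with a veterinarian, with removal and cooling at 40.5 °C or on distress being a reasonable precaution. A setting is satisfactory when all individuals remain within half a degree of target throughout.

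The quoted values have a narrow basis in subcutaneous readings from young adult males. Repeat the procedure after changing chamber, humidity, age or sex.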